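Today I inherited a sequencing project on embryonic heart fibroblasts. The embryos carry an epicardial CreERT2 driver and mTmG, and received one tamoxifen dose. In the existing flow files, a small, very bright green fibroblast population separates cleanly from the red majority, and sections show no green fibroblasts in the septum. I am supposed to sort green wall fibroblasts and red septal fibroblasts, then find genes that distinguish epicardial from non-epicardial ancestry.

The gene list will only reflect ancestry if the septal cells really have another origin. Red might just mean that the reporter never recombined. One pulse can produce more than tenfold differences between Rosa26 reporters, enough to hide a real descendant population beside a bright one. With Wnt2-CreERT2, mTmG labels far fewer cells than the dimmer R26R-EYFP. I cannot assume that for our driver, so I will measure it before booking the sequencer.

I will mate driver heterozygotes with EYFP/mTmG mice and keep our induction schedule. Within each of several litters, I will take the ratio between reporters of labeled cells per live heart cell. Then I will stain thick sections with anti-GFP and fibroblast markers, and compare septal fibroblasts as a share of all labeled cells. Any new labeling will need tamoxifen-free controls and a check of driver expression at induction.

If labeled septal fibroblasts appear, our proposed groups overlap in ancestry. Even if none appear, unlabeled cells may include missed descendants, so I will name the samples by location and label.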